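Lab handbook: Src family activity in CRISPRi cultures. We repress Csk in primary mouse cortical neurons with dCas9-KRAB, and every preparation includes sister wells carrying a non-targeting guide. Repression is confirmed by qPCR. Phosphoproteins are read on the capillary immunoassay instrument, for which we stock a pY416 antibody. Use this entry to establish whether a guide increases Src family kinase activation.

Measure kinase associated with surface proteins. Csk acts at the plasma membrane, and unaffected internal kinase can hide the response in total lysate on any instrument.

1. Label intact cells with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, so only exposed proteins are tagged. Quench twice with 50 mM glycine.
2. Extract in cold 1% Triton X-100 buffer with protease and phosphatase inhibitors. **Leave out SDS**, because the untagged kinases must stay attached to tagged partners.
3. Clarify and save some input as your reference.
4. Bind the rest to streptavidin beads for one hour at 4°C, wash away unbound kinase, and elute by heating in reducing sample buffer.
5. Run both fractions together at fixed, unsaturated proportions so their peaks are comparable.
6. Calculate R = pull-down pY416 / input pY416. Test R(Csk guide) / R(control) against one across preparations. Report both signals too, since cell-wide activation can leave R flat.

Support comes from one shRNA and conventional blots, so pilot this version with a no-biotin control.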